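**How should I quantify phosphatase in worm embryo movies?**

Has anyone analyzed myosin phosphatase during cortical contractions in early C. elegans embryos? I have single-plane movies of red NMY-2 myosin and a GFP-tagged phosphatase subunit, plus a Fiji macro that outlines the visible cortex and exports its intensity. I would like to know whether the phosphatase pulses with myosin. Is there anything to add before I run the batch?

Measure a small region inside the myosin focus and compare it with your whole-cortex mean. In fly follicle cells, phosphatase shifts toward myosin while its basal total barely changes, so broad outlines cancel gains against losses. Worms may differ, which this comparison tests.

Place the region using myosin alone, moving it only if the pulse travels. Correct both channels for bleaching and divide each trace by its mean. Local pulses with dimming surroundings and a steady total suggest redistribution. Check with an inert fluorophore that contraction alone does not explain them.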